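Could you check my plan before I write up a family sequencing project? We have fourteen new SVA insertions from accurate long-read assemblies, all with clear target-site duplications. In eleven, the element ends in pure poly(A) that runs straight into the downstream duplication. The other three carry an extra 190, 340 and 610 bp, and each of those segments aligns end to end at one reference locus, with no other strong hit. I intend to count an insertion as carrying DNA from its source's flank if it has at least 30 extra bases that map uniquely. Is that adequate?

Yes, your rule is adequate for these fourteen insertions.

It would undercount in two circumstances. A 3′ transduction can be as short as about 9 bp, often just the parent element's target-site duplication, and such a segment has to be confirmed against candidate parents and their flanks. A longer one can fail the uniqueness test because sibling insertions in the reference carry the same DNA.

Your description excludes both. Eleven insertions have nothing except poly(A) before the duplication, so the length cutoff has nothing to discard. The remaining three are far above the cutoff and have no competing hits.

Go ahead with the usual analysis. Record the coordinates and strand of each match, then look upstream for a source SVA in the reference and in your family's assemblies. If you find one, check that its duplication appears in the carried segment. If you find none, a clear origin still supports the call, because the source may be rare or lost. Report three transductions among fourteen insertions, noting that so small a sample gives an imprecise rate.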